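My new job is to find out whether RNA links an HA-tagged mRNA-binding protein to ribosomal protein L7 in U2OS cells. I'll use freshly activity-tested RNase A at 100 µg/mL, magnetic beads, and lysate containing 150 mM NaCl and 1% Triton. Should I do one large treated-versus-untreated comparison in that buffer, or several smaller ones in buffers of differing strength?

Dead enzyme is the usual fear, but the activity test disposes of that. Still, I'm trusting a reagent proven on exposed material to work within an assembled structure, where potency is useless without entry. Kidney imagers know this problem: dye put under the organ's capsule fills some tubules yet probably never reaches others, which then look unresponsive. My RNA could be equally secluded, leaving L7 attached and wrongly labelled RNA-independent.

I'll take the smaller comparisons, because mRNA–protein particles can withstand this much RNase at 150 mM NaCl, probably owing to tight packing. I'll set the digestion itself at 150, 450 and 600 mM, give each a mock-treated twin, and wash everything alike. Then I'll compare L7-to-bait ratios within the saltiest pair whose mock tube keeps L7.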